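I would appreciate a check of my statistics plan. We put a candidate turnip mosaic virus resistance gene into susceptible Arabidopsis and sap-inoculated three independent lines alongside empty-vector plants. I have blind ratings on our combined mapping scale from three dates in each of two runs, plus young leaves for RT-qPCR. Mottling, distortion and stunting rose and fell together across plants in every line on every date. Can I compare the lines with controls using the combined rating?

Yes, use the combined rating. Such a scale misleads when a gene relieves one symptom but leaves another, because the remaining symptom holds the grade high and conceals the protection. Your three symptoms moved together in every line and on every date, so one number represents them fairly. Rescoring them individually would mostly repeat the same information.

Compare each line with the empty-vector plants using Mann–Whitney tests, keeping dates and runs apart and correcting for the comparisons you make. Plot the individual ratings with their medians so that readers can see the size of any difference.

Then measure viral RNA, normalize it to a stable host transcript, and divide control load by line load. If independent lines have lower ratings and less virus in both runs, conclude that the gene confers resistance, whether or not they equal the donor. Lower ratings with unchanged load would suggest tolerance. If neither measure changes, check the splice isoform and protein accumulation before ruling the gene out.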